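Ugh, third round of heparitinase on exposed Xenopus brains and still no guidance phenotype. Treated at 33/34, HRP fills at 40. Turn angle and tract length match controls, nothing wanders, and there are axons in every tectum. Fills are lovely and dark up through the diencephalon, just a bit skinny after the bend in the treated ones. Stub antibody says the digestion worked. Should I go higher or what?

Don't go higher yet. That skinny stretch may be your phenotype, with many axons stalling near the bend while enough get through to give normal lengths and angles.

1. Reimage your existing fills blind, without saturation. In lateral views, divide the tract's greatest width beyond the bend by its width at the bend. Controls should be near 1, and a lower ratio in treated brains suggests fewer axons get through. Width only approximates axon number, so also compare stain density after the bend with that before it, which controls for fill quality.
2. Look for accumulated growth cones at the bend at 40x. A narrower but denser tract without them suggests tighter bundling.
3. Next round, include heat-inactivated enzyme and fix at 40 and 42 to separate delay from arrest. Sparse GFP labeling will let you count the fraction reaching the tectum.

If the ratios match, start at stage 32 and refresh the enzyme, since heparan sulfate gets replaced.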